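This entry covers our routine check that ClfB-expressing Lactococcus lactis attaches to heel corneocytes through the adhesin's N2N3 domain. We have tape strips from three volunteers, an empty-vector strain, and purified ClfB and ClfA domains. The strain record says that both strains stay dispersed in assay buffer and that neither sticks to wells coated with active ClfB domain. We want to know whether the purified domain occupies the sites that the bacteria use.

A hasty count without controls could mistake nonspecific protein coating for competition. A further error arises when an adhesin binds itself, because its domain may cover host ligands while giving bacteria new footholds. That calls for a different blocker sharing the ligand. Here, however, immobilised ClfB domain captures no bacteria and the cells stay dispersed, so block with ClfB's own domain as usual.

1. Split each volunteer's strips among buffer, ClfB and nonbinding ClfA, so that donor differences cannot pass for treatment effects.
2. Apply each protein at 6 µM for 40 minutes at room temperature. Equal molarity keeps the comparison fair.
3. Wash away free protein, then add bacteria for one hour at 37 °C. Run the empty-vector strain in parallel to establish background.
4. Count at least ten corneocytes per condition on coded slides to avoid bias, noting any clumps.
5. Calculate 100 × treated mean / buffer mean for each volunteer, since baselines differ.

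A fall with ClfB but not ClfA supports competition for the same sites. If nothing changes, check the protein's activity and titrate it.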